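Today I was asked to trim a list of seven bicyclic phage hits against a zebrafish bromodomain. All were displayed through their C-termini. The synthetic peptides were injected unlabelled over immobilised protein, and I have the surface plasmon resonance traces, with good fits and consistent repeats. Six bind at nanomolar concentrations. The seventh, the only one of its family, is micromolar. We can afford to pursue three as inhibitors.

Normally I would sort by Kd and cut from the bottom, which can discard a good binder if its number comes from a single dye conjugate. Dye can interfere even at the end that once carried phage. These peptides were injected unlabelled, though, so there is no dye to blame and no reason to compare label positions. The seventh is simply weak, and may have survived selection through avidity. I will drop it and take forward the three with the lowest Kd values.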